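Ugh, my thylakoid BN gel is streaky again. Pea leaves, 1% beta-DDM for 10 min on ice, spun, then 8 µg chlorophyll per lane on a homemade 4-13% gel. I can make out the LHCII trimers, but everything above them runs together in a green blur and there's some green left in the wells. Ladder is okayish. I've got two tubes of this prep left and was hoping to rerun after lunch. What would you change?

My best bet is incomplete solubilisation, with unsolubilised material carried into the wells. I'd use one tube for a wash, a small detergent series and a harder spin, and keep the other frozen.

1. Wash the thylakoids in cold 25 mM BisTris-HCl, pH 7.0, with 20% glycerol. Pellet at about 5,000 g for 5 minutes and drain well, since leftover salt causes streaking and magnesium keeps the grana stacked.

2. Remeasure chlorophyll and resuspend to 1 mg/ml in the same buffer, with no clumps. Split it and add equal volumes of 2% or 4% beta-DDM, giving 1% and 2% final at 0.5 mg/ml. The ratio matters, so 1% can fall short in a concentrated sample. Mix without foaming and leave for 10 minutes on ice in dim light.

3. Spin at 18,000 g or more for 20 minutes at 4 °C, and leave the last few microlitres above the pellet. A small whitish pellet is mostly starch, while a big green one means poor solubilisation.

4. Add a tenth volume of 5% Coomassie G-250 sample buffer just before loading. Flush the wells and load 4 and 8 µg chlorophyll from each condition.

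5. Run cold, starting at 50 to 75 V until the green has entered the resolving gel, then increase gradually to 150 to 200 V.

If only 2% sharpens things, detergent was limiting. If both work, it was probably the wash or spin, and if only the lighter loads resolve, stay at 4 µg. If the ladder blurs too, try fresh buffers and a borrowed or precast gel.

If your tubes are already DDM extracts, skip the wash and detergent series, respin and load less. Should everything still smear beside a good ladder, make fresh thylakoids from plants kept dark overnight to reduce starch.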